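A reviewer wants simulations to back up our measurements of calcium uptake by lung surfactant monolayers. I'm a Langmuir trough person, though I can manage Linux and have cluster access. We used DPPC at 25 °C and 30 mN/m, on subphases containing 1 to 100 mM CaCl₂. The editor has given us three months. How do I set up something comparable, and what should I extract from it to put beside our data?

I'd run atomistic simulations in GROMACS at your measured area per lipid, then compare calcium uptake against bulk concentration. Three months is enough if you start a pilot now.

1. Use CHARMM-GUI's Monolayer Builder to make two monolayers of about 100 DPPC each, separated by 8 nm of water, with at least 10 nm of vacuum between the tails.

2. Start with prosECCo75, a scaled-charge version of CHARMM36, swapping in its topology files. Older CHARMM36 parameters overbind calcium, while the current corrections (NBFIX) underbind it on phosphatidylcholine bilayers. Condensed monolayers may differ, so if time allows, repeat one concentration with NBFIX.

3. Run at 298 K in a fixed box, using your area at 30 mN/m, probably 46 to 50 Å² per lipid. The default water model underestimates surface tension, so imposing your pressure can give the wrong packing. If the reviewer wants isotherms, CHARMM36 with OPC water is better.

4. Simulate zero, 25, 50 and 100 mM CaCl₂, with three independent 500 ns runs each. Expect a few days to a week per run on one GPU. At 1 mM, your box would hold less than one free calcium ion, so reach that range by fitting a binding model and label it as extrapolation.

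5. Discard at least the first 100 ns, and extend if the bound count still drifts. Check that the chains are ordered and tilted, without holes. Condensed DPPC relaxes slowly, so start from ordered chains.

Your main figure should overlay measured and simulated calcium per lipid. Get the surface excess from gmx density by subtracting the bulk background and averaging both monolayers, with errors from the replicas. Plot it against the concentration in the middle of the water slab, because binding depletes the solution.

Add density profiles to show where calcium sits, and count ions within about 0.325 nm of any phosphate or carbonyl oxygen to show how much binds directly. Use that count to compare models, since hydrated and bound ions can sit at the same depth. If you measured surface potential, compare the change from the salt-free value, as absolute values are unreliable. Matching trends and uptake within a factor of two or three would be respectable agreement.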